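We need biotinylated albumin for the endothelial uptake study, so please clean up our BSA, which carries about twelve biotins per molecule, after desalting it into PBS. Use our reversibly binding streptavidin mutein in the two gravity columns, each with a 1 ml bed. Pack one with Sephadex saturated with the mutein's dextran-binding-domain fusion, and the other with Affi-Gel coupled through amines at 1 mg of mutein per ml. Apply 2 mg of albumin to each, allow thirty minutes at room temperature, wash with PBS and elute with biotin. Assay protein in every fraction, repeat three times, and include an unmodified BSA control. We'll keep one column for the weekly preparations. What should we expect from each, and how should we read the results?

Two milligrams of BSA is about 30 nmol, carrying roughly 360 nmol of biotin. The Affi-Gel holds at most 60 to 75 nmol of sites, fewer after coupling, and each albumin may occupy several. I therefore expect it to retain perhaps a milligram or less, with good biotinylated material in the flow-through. How much mutein does the Sephadex carry when it is saturated? That word only means that its accessible anchoring sites are full, and capacity is ligand density multiplied by albumins bound per ligand. The density cannot be calculated from this protocol. The few measurements available suggest that dextran tends to take only about a third as much tetramer as this Affi-Gel. Oriented molecules each bind somewhat more albumin, but too little to close the gap.

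I therefore expect about 1 mg on Affi-Gel and roughly half that on Sephadex, with both overloaded. The lower yield would not by itself indicate misfolded fusion or a failed preparation.

I'll run the comparison as written, subtracting flow-through and washes from input to check that ranking, and using the eluates to confirm recovery. Unmodified BSA should pass through both. Provided it releases its load, we'll keep Affi-Gel, load it to about 80% of measured capacity, and desalt the product to remove biotin before the uptake study.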